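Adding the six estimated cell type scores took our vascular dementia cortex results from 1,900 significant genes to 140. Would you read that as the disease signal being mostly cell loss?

Not on that result alone. It shows that diagnosis and the cell scores share a lot of variation, and I'd consider three explanations.

1. Composition really differs. This probably contributes in vascular dementia, but the scores are relative, so gliosis, immune infiltration or extra white matter in the dissection can all look like neuronal loss.

2. The adjustment cost you precision. Scores that together predict diagnosis inflate its standard error, so genes can lose significance with little change in effect size.

3. The scores absorbed changes within cells. They come from the same expression data, so stressed neurons turning down their markers look like fewer neurons.

The quickest check is to plot adjusted against unadjusted log fold changes for the 1,900 genes and compare their standard errors. Similar effects with larger errors point to lost precision. Effects collapsing toward zero favour the first or third explanation, though expect a little shrinkage simply from selecting significant genes.

Also calculate the variance inflation factor for diagnosis. Even a value of 2 is comparable to halving your sample size. Add the scores one at a time to see which drives the drop, and if they are highly correlated, try their first one or two principal components. Check them against RIN and pH too, since poor tissue quality can depress neuronal transcripts.

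If your six scores are BRETIGEA's, expect to drop the oligodendrocyte progenitor (OPC) score, whose markers barely correlate in aged cortex. Confirm by checking each type's median pairwise marker correlation (roughly, 0.1 is poor and 0.4 usable) and whether random marker subsets give similar scores. If OPCs fail, refit with the other five, though this may not restore many genes.

To claim cell loss you need independent evidence, ideally NeuN and Nissl counts with glial stains in adjacent sections, even from a subset. Record cortical thickness as well, because atrophy can hide loss in density measurements. Without tissue, report both models and, if the effects do shrink, say that much of the signal is associated with estimated composition. The 140 are then candidates for changes within cells.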